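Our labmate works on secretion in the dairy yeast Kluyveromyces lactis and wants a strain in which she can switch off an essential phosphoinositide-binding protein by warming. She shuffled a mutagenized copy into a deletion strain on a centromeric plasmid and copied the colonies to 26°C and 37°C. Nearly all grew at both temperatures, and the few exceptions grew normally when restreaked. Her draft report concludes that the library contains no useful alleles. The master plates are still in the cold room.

Her conclusion goes further than her plates allow, because she has not tested anything between 26°C and 37°C. Warming can weaken a protein while also provoking a response that makes up for the damage. In Saccharomyces cerevisiae without BOI2, some boi1 alleles prevent growth at 35°C but allow it at 37°C. A heat-induced rise in PI(4,5)P2 is the suspected cause. Whether K. lactis behaves this way is unknown, but a few more replicas will test her library.

She should refresh the masters and copy them to 26°C, 33°C, 35°C and 37°C, checking the real shelf temperatures and scoring after two days. Any colony that grows at 26°C and fails on a warmer plate is a candidate, however healthy it looks at 37°C. She should expect few.

Each candidate then needs serial dilutions beside the parent across that range, rescue by the wild-type gene, sequencing, and rebuilding on the same kind of plasmid. Her secretion experiments should use the temperature at which the allele demonstrably fails, since extra heat might restore its function.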